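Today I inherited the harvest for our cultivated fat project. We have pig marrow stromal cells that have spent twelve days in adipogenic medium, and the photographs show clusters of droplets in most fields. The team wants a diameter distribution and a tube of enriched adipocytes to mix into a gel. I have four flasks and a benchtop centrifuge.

My instinct is to collect whatever rises, but I don't know that these will. Human marrow stromal, mouse ear mesenchymal and C3H10T1/2 cultures can give buoyant adipocytes. Yet with six-day OP9, I'd expect all stages at the bottom, about 7–40 µm across and many past 35 µm. That contrast is unexplained, and the pelleting evidence is only qualitative, so I can't predict pig cells from it.

I'll start with one flask and save a mixed portion unspun. After a gentle spin, nothing goes in the waste until I've searched top, middle and bottom for nucleated cells loaded with lipid. I'll match counts and diameters against the saved portion, watching the cells over 30 µm. Missing large cells plus loose oil would suggest I've burst them. Maturity calls will need both size and droplet pattern.

If a layer floats, I'll harvest and wash it, while recording what stayed below. If the adipocytes sediment, or the gel needs a particular size, I'll arrange gentle size separation through micropillars and calibrate it with these pig cells.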